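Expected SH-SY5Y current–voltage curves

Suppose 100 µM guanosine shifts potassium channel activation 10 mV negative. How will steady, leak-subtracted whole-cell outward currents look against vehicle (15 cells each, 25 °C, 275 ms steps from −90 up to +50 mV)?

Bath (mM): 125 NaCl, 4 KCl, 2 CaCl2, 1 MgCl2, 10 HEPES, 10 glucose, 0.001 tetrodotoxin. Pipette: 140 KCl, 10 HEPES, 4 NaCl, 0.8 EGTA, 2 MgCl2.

Your solutions put the potassium reversal potential near −91 mV, so current will be the activated conductance multiplied by roughly (V + 91 mV). A gating shift changes the fraction of channels open at each voltage while leaving driving force and maximum conductance alone.

Tetrodotoxin does leave other currents available. Calcium current in 2 mM calcium is inward and usually small in these cells, roughly tens of picoamperes at most against hundreds of delayed rectifier current. Chloride reverses near +2 mV, and your pipette solution is roughly 20 mOsm more concentrated than the bath, which could encourage a swelling-activated current. However, that current is poorly sustained without ATP, and leak subtraction removes its linear part. It also vanishes near 0 mV, where your effect should be strong, so it is unlikely to mimic or hide the shift.

The lack of ATP and GTP also permits rundown and gating drift during dialysis. To erase the separation, drift would have to differ between groups by nearly 10 mV, which is unlikely at comparable times after break-in. Similarly, the junction potential of roughly 4 mV is shared, and 500 pA through 5 MΩ of uncompensated resistance gives only a 2.5 mV error, mostly common to both groups.

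You should therefore see both curves near zero at negative steps, with guanosine current emerging about 10 mV earlier, perhaps near −40 rather than −30 mV. It will be larger through the activation range, then approach the vehicle curve as both conductances saturate, with both currents still rising with driving force. As a rough illustration, a vehicle midpoint of +5 mV and slope factor of 10 mV give 2.4 times the current at −20 mV, 1.6 times at 0 mV, 1.1 times at +20 mV and almost no difference at +50 mV. Converting to normalised conductance should reveal the parallel 10 mV leftward shift.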